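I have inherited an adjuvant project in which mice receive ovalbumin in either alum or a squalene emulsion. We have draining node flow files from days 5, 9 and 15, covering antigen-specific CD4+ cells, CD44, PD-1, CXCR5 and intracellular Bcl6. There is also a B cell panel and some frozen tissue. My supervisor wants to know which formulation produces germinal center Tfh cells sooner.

First I must measure how much Bcl6 the PD-1^hi CXCR5^hi cells contain on each day, and set that beside evidence of germinal centers (GCs). Simply counting Bcl6-positive cells could reward whichever adjuvant primes faster. In influenza-draining nodes, cells enter this gate before GCs exist, carrying only intermediate Bcl6. The much higher level comes later and needs B cells.

I will fix CXCR5-negative, intermediate and high gates on the antigen-specific CD44^hi cells. From Bcl6 mean fluorescence intensities (MFIs), I will calculate (high − naive) / (intermediate − naive) for each mouse. A value near 1 suggests the earlier stage. The raw MFIs belong in my table too, because the denominator may drift.

Alongside that, I will count GC B cells and stain the frozen tissue for GL7+ IgD-negative areas. A formulation gets credit for GC-Tfh cells on the first day it has both GCs and an index well above 1.

Reports from other labs are mixed, and ovalbumin need not follow influenza's calendar. I should check that the rise actually accompanies GC growth with each adjuvant.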